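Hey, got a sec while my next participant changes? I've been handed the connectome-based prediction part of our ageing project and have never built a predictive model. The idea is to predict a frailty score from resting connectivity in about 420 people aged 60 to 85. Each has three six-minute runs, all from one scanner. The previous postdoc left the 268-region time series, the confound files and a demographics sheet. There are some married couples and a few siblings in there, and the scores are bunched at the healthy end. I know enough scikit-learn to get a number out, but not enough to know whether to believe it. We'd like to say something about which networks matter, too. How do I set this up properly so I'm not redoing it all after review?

I'd use ridge regression with nested, family-grouped cross-validation, fixing the plan beforehand.

1. Regress confounds, censor FD above 0.3 mm, require ten retained minutes, and average Fisher-z matrices across runs.
2. Keep spouses and siblings together using StratifiedGroupKFold on binned frailty: ten outer folds, five inner, twenty repeats.
3. Fit scaling, PCA, covariate adjustment and tuning within training folds only.
4. Test whether connectivity improves on age, sex and motion alone, your reviewers' likeliest question. Mean FD misses how people move, so also try about five principal components of standardised FD features (mean, spread, skew, maximum, spectrum, Hurst index). Report both, since adjustment can remove real frailty variance.
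5. Report held-out R², MAE and, given the skew, Spearman correlation. Expect modest performance.
6. Run 1,000 full-pipeline permutations, respecting family structure.
7. Assess networks with Haufe-transformed weights and by refitting without each, since raw weights mislead.

Classic CPM makes a simple secondary check. First, find out whether those time series are already denoised.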